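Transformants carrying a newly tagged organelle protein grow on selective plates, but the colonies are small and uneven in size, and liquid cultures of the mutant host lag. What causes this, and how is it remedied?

Most likely the tag partly impairs the protein, and the mutant host tolerates this poorly. Assuming this is yeast, restreak several transformants and spot tenfold dilutions of wild type and mutant, each with and without the tag, using empty vector controls for plasmids.

- If the tagged mutant is disproportionately slow, suspect tag interference. Move the tag to the other end, avoiding targeting signals, add a flexible linker of about ten residues, and use a monomeric fluorophore. If the protein works in a pathway the mutation already weakens, as the Golgi mannosyltransferase subunits Anp1 and Mnn9 may in a glycosylation or trafficking mutant, even slight interference can matter. Switch to a marker outside that pathway, preferably one already tagged successfully in your host.
- If expression is from a strong promoter or multicopy plasmid, excess protein may be toxic, with varying copy number giving uneven colonies. Integrate one copy under the native promoter.
- If the untagged mutant lags equally, the host is responsible. Start from fresh frozen stock, try 25 °C and inoculate from actively growing precultures.
- If small colonies fail on glycerol, they are probably petites. Choose respiring clones, provided the parent can respire.
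- If sizes even out after restreaking, it was probably transformation stress. Allow three to four hours of recovery before antibiotic selection.

Keep three independent, verified clones, and avoid picking only the largest, which may carry suppressors or have lost expression. If neither tag position is tolerated, label a different resident of the organelle or use an antibody.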